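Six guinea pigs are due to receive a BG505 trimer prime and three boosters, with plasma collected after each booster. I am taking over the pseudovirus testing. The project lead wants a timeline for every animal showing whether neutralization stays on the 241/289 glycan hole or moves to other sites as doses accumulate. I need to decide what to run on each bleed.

The cheap timeline would plot the P291S titer relative to the parent. But this 289 knock-in also abolishes the activity of some guinea pig C3/V4 antibodies. An animal could shift from the hole to C3/V4 while my line stayed flat, and I would miss the very change I am supposed to find.

So each bleed needs a profile. I will use the parent, S241N, P291S and T465N, each separately, plus the mutants at 339, 363, 392, 357–360 and 396. All bleeds from one animal will go in the same run, in duplicate. VRC01 goes against every virus, and a large change in its potency means I examine that stock.

I will divide each mutant titer by the parent titer from the same bleed, since boosting changes the baseline. Anything below 0.5 counts as a loss. I cannot assume these rules classify perfectly, so I will save plasma to check apparent switches by microscopy.

Next come the labels. S241N loss with N339A and 357–360 tolerated supports the hole, pending a footprint, because some fusion-peptide antibodies fail against S241N as well. Losses against P291S, N339A and 357–360 with S241N spared point to C3/V4. Dependence on 392 strengthens that reading, but I will not demand losses at 392 or 396, since guinea pig plasmas vary there. If S241N falls along with that group, I will write "possibly mixed".

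A loss confined to 357–360 or 396 gets "C3-region", because C3/465 antibodies share it. If T465N also falls and the other knock-ins mostly hold, I will tentatively favor C3/465. T465N alone earns no label, given that some macaque V1 and interface antibodies are sensitive to it. P291S alone gets "P291S-sensitive, epitope unresolved".

For a small bleed, I can cut back to the parent, the three knock-ins, N339A and 357–360. I will request enough plasma for all nine viruses at each time point and draw the timelines from the complete profiles.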